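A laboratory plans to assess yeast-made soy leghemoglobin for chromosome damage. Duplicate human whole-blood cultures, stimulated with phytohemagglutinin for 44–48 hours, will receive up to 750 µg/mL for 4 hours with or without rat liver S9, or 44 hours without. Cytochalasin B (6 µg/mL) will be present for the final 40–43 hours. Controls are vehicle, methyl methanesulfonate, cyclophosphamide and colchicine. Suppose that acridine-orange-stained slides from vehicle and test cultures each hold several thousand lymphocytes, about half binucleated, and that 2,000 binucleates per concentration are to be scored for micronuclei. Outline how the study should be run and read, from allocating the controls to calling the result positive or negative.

Micronuclei appear only after division, so I would first ask whether the preparation could hide damage by arresting the lymphocytes. That would need a marked loss of dividing cells, yet about half are binucleated in both vehicle and test cultures. Strong inhibition is therefore not occurring, and scoring binucleates restricts you to cells that have divided. Several thousand cells per slide also gives you ample material. Document this with the cytokinesis-block proliferation index from at least 500 cells per culture, counting mononucleated, binucleated and multinucleated cells.

Give each of the three treatment arms its own vehicle control. Use methyl methanesulfonate as the clastogen without S9, cyclophosphamide in the four-hour arm with S9 to demonstrate metabolic activation, and colchicine as the aneugen without S9, particularly in the 44-hour arm. Test at least three concentrations in duplicate, and record why 750 µg/mL is the maximum, such as precipitation, since it is below the usual limit concentration and is not appreciably cytostatic. Wash out the short treatments, add cytochalasin B as scheduled, then harvest, lyse the red cells hypotonically, fix and stain. On coded slides, score 1,000 binucleates per culture, counting those with separate micronuclei that stain like the main nuclei and are no more than a third of their diameter.

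Accept the run if vehicle frequencies fall within your historical range and the positive controls give clear, significant increases. Call it positive if, in any arm, at least one concentration significantly exceeds its vehicle control, there is a concentration-related trend, and the result lies outside the historical negative range. Call it negative, up to 750 µg/mL, if none of these holds in any arm. If only some hold, score more cells or repeat that arm before deciding. With the proliferation described, a negative result would be interpretable as it stands.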